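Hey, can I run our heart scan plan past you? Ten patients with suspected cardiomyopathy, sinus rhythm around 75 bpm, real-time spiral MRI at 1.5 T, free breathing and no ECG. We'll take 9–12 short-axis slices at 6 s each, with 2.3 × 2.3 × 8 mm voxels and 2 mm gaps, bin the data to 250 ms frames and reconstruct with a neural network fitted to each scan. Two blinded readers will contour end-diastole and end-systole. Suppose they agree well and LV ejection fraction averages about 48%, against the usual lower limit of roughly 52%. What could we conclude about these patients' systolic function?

The first thing I'd ask is whether blurring could move the contours enough to explain four points. The 2.3 mm pixels and 8 mm slices are close to routine cine, and quiet breathing mostly adds scatter between slices. Undersampling may soften the edges somewhat, but the much larger problem is the 250 ms frame.

At 75 bpm a beat lasts 800 ms, so you get only about three frames per beat. Ejection takes roughly 300 ms, and the ventricle stays near its minimum volume for only about 50 to 100 ms. Even the best-timed frame therefore mixes end-systole with ejection or filling. End-systolic volume will read too high and end-diastolic volume somewhat too low, and both errors lower the ejection fraction.

As a rough illustration, true volumes of 150 and 60 mL give 60%. Blur those to 143 and 74 mL and you get 48%. The bias could easily exceed your whole gap. Reader agreement won't reveal it, since both see the same frames, and a network producing 250 ms frames won't restore the missing phases.

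Keep the raw spiral data, reconstruct at about 30 to 50 ms per frame if the sampling supports it, and compare with ECG-gated breath-hold cine in a few patients. As planned, you couldn't conclude that systolic function is reduced. The true mean is probably above 48% and could well be normal.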